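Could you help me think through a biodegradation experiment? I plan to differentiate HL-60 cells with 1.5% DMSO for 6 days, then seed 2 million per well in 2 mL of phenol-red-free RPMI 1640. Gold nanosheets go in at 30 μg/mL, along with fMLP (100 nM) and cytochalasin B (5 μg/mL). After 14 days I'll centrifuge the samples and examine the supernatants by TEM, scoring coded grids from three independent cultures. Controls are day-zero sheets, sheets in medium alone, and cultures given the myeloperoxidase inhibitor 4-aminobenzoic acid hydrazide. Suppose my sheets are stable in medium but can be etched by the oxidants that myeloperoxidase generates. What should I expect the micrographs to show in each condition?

You should see partly degraded sheets from the activated cultures, with ragged or rounded edges, pits, holes and some small fragments, probably alongside sheets that look untouched. Day-zero sheets should have sharp outlines and continuous faces, and those kept in medium alone should look much the same. Sheets from the inhibitor cultures should be largely preserved, perhaps with slight edge damage because inhibition is seldom complete.

DMSO turns HL-60 cells into neutrophil-like cells that contain myeloperoxidase and a working NADPH oxidase. With cytochalasin B present, fMLP triggers both granule release and a respiratory burst, supplying the enzyme and the hydrogen peroxide it needs to convert chloride into hypochlorous acid. Attack should begin at edges and defects, where gold atoms are most exposed, and will be uneven because sheets close to cells receive the most oxidant.

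Could six days in DMSO leave the cells too apoptotic to do this? Most would have to be nonfunctional at seeding, whereas your treatment is within the usual differentiation range, in which a minority die and the majority remain responsive. Degranulation and the burst occur within minutes of stimulation, well before the cultures decline over the following days. Much of the etching will therefore happen early, and it will still be visible on day 14.

Your coded scores should show the most damage with activated cells, much less with inhibitor, and essentially none in the other two controls.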